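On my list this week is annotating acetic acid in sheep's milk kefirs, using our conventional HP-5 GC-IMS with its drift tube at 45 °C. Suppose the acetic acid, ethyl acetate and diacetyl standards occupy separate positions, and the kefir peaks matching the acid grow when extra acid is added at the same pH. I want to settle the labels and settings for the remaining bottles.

What could make a match misleading? On one setup, ethyl acetate falls almost on two acetic acid peaks and diacetyl falls on a third, while kefir can hold hundreds of mg/L of acid without a detectable signal. Matching the acid standard there could give two aroma compounds the wrong name. But this varies from lab to lab and isn't built into 5%-phenyl columns such as our HP-5. The checks on my own instrument are what count.

I need two things from them, and this case supplies both. The three standards separate, so neither aroma compound occupies the acid's positions. The matching peaks also grow with added acid at constant pH, so the instrument responds to it in this kefir. Growth alone would have left overlap open, but the standards settle that.

A hotter drift tube or a polar column would be aimed at an overlap I don't have. I'll keep the HP-5 and the 45 °C setting, and label acetic acid by retention and drift time in the remaining bottles.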